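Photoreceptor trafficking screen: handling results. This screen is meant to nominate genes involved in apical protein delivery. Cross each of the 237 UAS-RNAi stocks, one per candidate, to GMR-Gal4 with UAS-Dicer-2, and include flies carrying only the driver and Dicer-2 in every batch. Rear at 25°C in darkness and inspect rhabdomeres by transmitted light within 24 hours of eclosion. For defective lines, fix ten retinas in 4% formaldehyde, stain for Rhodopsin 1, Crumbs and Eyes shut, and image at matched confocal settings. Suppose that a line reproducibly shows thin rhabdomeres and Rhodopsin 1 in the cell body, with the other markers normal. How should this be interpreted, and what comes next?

Consider what these photoreceptors experience. They express the hairpin from larval life, build rhabdomeres and deliver Rhodopsin 1 during pupal development, and first see appreciable light during inspection and dissection. Light can trigger rhodopsin endocytosis, but brief handling is unlikely to produce both thin rhabdomeres and substantial cell-body staining, and the controls receive the same exposure. Dark rearing and inspection within a day also leave little opportunity for light-driven degeneration. Provided flies are fixed promptly, you are most likely seeing a defect that arose during development.

The cell also dices the hairpin into many small RNAs, and extra Dicer-2 can increase silencing of unintended transcripts. Neither repeating the cross nor the driver control excludes this, and across 237 stocks a few such hits are plausible. However, an unintended transcript would have to be both strongly silenced and needed for this particular process, so the intended target remains the likelier explanation. That is sufficient for nomination.

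I would score the line as a candidate for Rhodopsin 1 delivery to the rhabdomere. Normal Crumbs and Eyes shut suggest that stalk delivery, secretion and general polarity are largely preserved, although partial knockdown may spare less demanding routes. Next, confirm the gene with a non-overlapping hairpin and either mutant clones or an RNAi-resistant rescue. Then co-stain with ER, Golgi and endosomal markers to locate the retained rhodopsin, and examine another rhabdomeric cargo such as TRP to distinguish a shared transport defect from one in rhodopsin folding or maturation.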